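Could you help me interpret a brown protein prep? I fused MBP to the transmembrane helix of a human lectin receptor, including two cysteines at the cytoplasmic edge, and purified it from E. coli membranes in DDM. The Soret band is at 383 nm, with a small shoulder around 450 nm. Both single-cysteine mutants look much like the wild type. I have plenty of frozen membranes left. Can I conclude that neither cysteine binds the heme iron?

Not yet. Detergent can remove a ligand while heme stays bound, making the wild type resemble its mutants. Your shoulder may be the remnant of a two-thiolate site.

Repurify in fresh Triton X-100 alongside DDM. Split the wild-type membranes and solubilize for an hour at 4°C in 1% Triton or 2% DDM. Clarify, wash on amylose in 0.1% Triton or 0.2% DDM, and elute by adding 10 mM maltose. Blank each spectrum against its own elution buffer.

Bands near 370 and 450 nm suggest two thiolates. A lone band at 370–385 nm suggests one, although free hemin looks similar. If the detergents disagree, purify the wild type and both mutants together in whichever preserves the split band, and report both conditions. Judge the mutants by band shape, since they may stay brown after losing a ligand.

Check heme coelution by gel filtration and confirm thiolate ligation by electron paramagnetic resonance. Evidence for this detergent effect is thin, so let your comparison decide. Neither preparation establishes coordination in the native membrane.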